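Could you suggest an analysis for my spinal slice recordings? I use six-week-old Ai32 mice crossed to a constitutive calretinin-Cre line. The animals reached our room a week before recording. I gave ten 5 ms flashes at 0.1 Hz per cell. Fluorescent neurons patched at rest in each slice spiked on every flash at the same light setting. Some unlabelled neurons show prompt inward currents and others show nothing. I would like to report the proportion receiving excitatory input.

Discarding your silent cells as products of immature opsin expression would inflate the proportion. That concern arises when tamoxifen has only recently switched on Ai32, since responses can be subthreshold at one week and need about three to become useful. Your driver has been active since development, so no waiting period applies, and the week in your room is irrelevant. Spike reliability varies among populations and setups even in constitutive lines, but your labelled cells already follow the light and rate you used.

Go ahead with the ordinary analysis. Align the ten sweeps to light onset, apply one detection threshold relative to baseline noise, and measure amplitude, latency and jitter. Divide the number of neurons with reproducible excitatory currents by all neurons passing your recording quality criteria, keeping the nonresponders in the denominator. Show the proportions by animal, and describe them as detectable input within the slice.

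Short, consistent latencies suggest direct connections. If you want to call them monosynaptic, seek confirmation with tetrodotoxin plus 4-aminopyridine.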